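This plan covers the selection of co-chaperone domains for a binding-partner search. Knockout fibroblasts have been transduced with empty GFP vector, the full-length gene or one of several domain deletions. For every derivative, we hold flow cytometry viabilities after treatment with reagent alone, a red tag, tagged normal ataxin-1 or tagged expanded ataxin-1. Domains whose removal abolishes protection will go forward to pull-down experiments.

A quick ranking on expanded-to-normal ratios could discard the essential domain. A deletion that leaves cells dying equally from both proteins scores one and appears fully protected.

We will therefore score every construct, controls included, as its viable fraction divided by that derivative's reagent-only viable fraction. Ratios between constructs will guide selection only if the control scores near one throughout the panel. Provided the full-length gene improves survival, we will shortlist domains whose deletion returns the reagent-based scores towards empty-vector levels, noting whether the lost protection also covers the control proteins.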